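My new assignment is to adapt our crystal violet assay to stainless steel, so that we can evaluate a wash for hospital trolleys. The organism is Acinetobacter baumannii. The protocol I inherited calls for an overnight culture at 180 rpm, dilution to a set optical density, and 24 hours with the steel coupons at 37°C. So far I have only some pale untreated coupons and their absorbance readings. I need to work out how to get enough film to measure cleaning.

I am tempted to incubate longer, but the 180 rpm deserves attention first. On glass, this organism makes much more biofilm in a day when its starter has been left still. Matching the optical density does not cancel that effect, since the cells bring their physiological state with them.

I do not know whether the benefit holds on steel, so I need a pilot. I will start at least three independent cultures without shaking and three with shaking, all in equal volumes of low-salt LB in identical tubes. After 24 hours at 37°C, I will mix them, dilute each directly to OD600 0.05, and give them 24 hours with coupons. Glass coverslips will run alongside as a benchmark.

Each material needs its own sterile blank. After staining and extraction, I will calculate the gain as (static − blank)/(shaken − blank). If steel shows a clear gain, with scatter well below the reduction we hope to detect, I will specify unshaken starters for every wash test. Otherwise, I will look at incubation time or strain next.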